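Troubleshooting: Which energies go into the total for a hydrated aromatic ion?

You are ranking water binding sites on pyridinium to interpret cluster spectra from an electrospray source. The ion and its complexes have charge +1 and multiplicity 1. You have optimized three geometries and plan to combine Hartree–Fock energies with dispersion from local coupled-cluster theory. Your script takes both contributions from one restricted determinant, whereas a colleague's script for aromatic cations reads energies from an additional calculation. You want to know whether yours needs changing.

The extra calculation matters when HFLD is applied to open-shell species, such as aromatic radical cations. Their dispersion step needs a restricted determinant, but the reference interaction energy is by default better taken from unrestricted Hartree–Fock (UHF), unless spin contamination is strong.

Pyridinium, however, is an ordinary closed-shell singlet, as is water. With no unpaired electrons and a stable restricted solution, UHF simply reproduces restricted Hartree–Fock (RHF). Your script is right as it stands.

1. Run RHF on each complex. Run it also on the ion and the water, each at its geometry in the complex and in the full basis of the complex.
2. Subtract both fragment energies from the energy of the complex to obtain the counterpoise-corrected reference term.
3. Compute the HFLD dispersion energy from the same RHF determinant, with the ion and water defined as separate fragments.
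4. Add the contributions: ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp.
5. For closely spaced sites, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Confirm that the virtual orbitals localize properly, since large diffuse basis sets can disrupt this in delocalized systems. Do not extrapolate the pair natural orbital space, because HFLD does not converge smoothly with it.
6. If you need only a rough screen, use NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f). Expect a few tenths of a kcal/mol of extra error, which can reorder similar sites.
7. Check a representative geometry against DLPNO-CCSD(T). HFLD assumes that the omitted nondispersive correlation and triples roughly cancel. If a local energy decomposition reveals a large nondispersive term, use the full method.

Then rank the sites by ΔE_int, with the most negative value marking the strongest interaction.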